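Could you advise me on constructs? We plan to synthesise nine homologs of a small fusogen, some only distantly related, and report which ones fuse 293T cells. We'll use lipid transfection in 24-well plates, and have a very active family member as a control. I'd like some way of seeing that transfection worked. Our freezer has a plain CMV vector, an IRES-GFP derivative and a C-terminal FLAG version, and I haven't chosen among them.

You intend to report negatives as well as positives, and some of your candidates may barely work. In any such survey, additions that make an experiment easier to monitor can cost a borderline sample its entire signal. Checking them with your best performer tells you little about your worst.

Here the tempting addition is IRES-GFP, since it leaves the protein unchanged. Nevertheless, a weak fusogen can give green cells and no syncytia from that vector, while fusing the same cell line when expressed alone. Waiting longer need not help. The reason hasn't been established, and the evidence is too thin to say how often it happens. You would risk undercounting the active homologs, and perhaps concluding that the distant ones had lost the function.

Put all nine, untagged, into the plain vector, and make your calls from those plasmids. Run empty vector and your active control with them. To see that transfection worked, give parallel wells a separate GFP plasmid. If you prefer to co-transfect it, first confirm that your weak positives still fuse. Stain nuclei and F-actin at 18 and 48 hours to find the syncytia.

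Save FLAG for later questions about expression and location, because even a short tag can leave a weak fusogen undetectable or misplaced. If anyone does get a negative from the IRES vector, the next construct should be that ORF alone and untagged.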